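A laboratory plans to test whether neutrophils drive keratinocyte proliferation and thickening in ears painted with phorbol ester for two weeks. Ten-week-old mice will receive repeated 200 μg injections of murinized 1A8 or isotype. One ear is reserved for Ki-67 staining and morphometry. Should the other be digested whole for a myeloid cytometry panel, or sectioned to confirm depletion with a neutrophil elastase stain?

One option surveys a community, while the other asks only whether one member has left. The distinction matters whenever members have overlapping functions, because an unnoticed influx of one can offset the departure of another.

Monocytes and neutrophils both supply inflammatory signals to the epidermis, and murinized 1A8 can increase the former, in skin and blood, while eradicating the latter. The increase remains unexplained, and its typical size is not established. A section free of neutrophils would look like perfect validation, yet undiminished proliferation might reflect monocyte support and be misread as independence from neutrophils.

The ear should be digested, so that populations that grow are detected along with those that shrink. Add counting beads and, among live CD45+ CD11b+ cells, enumerate Ly6C-high monocytes and Ly6C-intermediate, Siglec-F-negative neutrophils per ear. Pair this with absolute blood counts before treatment, 24 hours after each injection and immediately before the next. Sustained depletion with stable monocytes needs no second regimen. Where monocytes exceed the inflamed controls, repeat with rat 1A8 and its matched isotype, accepting less complete depletion, and confirm substantial tissue neutrophil loss with unchanged monocytes before interpreting the epidermis.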